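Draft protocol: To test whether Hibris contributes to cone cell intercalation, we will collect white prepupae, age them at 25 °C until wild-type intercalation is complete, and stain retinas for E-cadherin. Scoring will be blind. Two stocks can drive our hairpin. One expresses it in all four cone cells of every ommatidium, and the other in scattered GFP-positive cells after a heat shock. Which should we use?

Comments: The first stock gives every participant in the rearrangement the same treatment. When a process responds to differences among its participants, lowering something in all of them can leave it undisturbed.

The cone cell junctions probably compete on relative adhesion in just this way. Depleting Hibris from the whole quartet has little effect, whereas depleting the anterior and posterior cells can make up to about a third of clusters fail. The first stock alone would therefore make Hibris look dispensable.

Choose the second, which makes neighbors unequal, and keep the first for comparison.

1. Adjust the heat shock to give small clones.
2. Record GFP in each cone cell and both surrounding primary pigment cells.
3. Group ommatidia by whether depleted cells lose contact, gain contact or surround the quartet, separating one affected partner from two.
4. Score each as retaining the old junction, stalled at a four-way vertex, completed or abnormally sorted.
5. Without pooling, compare each class's defective fraction with GFP-negative ommatidia in the same retina and with the uniform knockdown.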